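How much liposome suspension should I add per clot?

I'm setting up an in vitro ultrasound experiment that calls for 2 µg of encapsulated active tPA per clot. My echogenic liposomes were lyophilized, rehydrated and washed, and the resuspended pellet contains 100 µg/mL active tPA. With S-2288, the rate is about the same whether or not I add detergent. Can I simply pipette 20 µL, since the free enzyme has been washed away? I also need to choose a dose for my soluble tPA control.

**Best answer:** You need the enclosed fraction first, and your current numbers don't supply it. Washed pellets still carry surface-bound tPA, so 20 µL would probably fall short. Nor does the lack of a detergent effect mean that nothing is enclosed. Freeze-dried echogenic liposomes can let enclosed tPA cleave small peptides while shielding it from proteins. Measure how much escapes the protein inhibitor PAI-1.

Bring a sample to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4, which means resuspending a pellet in less volume. Make four tubes of equal volume: untreated (A), inhibitor only (B), detergent only (C), and detergent plus inhibitor (D). Repeat with soluble tPA.

Add Triton X-100 to 0.5% where required and wait five minutes at room temperature. Follow with two to four moles of active PAI-1 per mole of total tPA for another five. Dilute 40-fold and then serially in buffer containing 1 mg/mL BSA. Read 100 µL plus 100 µL of 2 mM substrate at 405 nm, using blank-corrected initial rates in the proportional range.

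**Your enclosed fraction is B/A.** The leftover rate in B is the signal, provided it holds with more PAI-1, collapses in D, and is nearly absent with soluble tPA. Quote D/C as background, or subtract it for a cautious estimate.

Findings differ among labs, and S-2288 needs its own check. Adjust C for Triton's effect on soluble tPA. If it remains clearly above A, take the fraction as 1 − (A − B)/C, using the adjusted C.

For your original stock, **volume per clot = 20 µL ÷ enclosed fraction**. If the fraction were one third, you would need 60 µL, which carries 6 µg of active tPA altogether. A soluble control matched for total enzyme would then need 6 µg. Using only 2 µg could make the liposomes look better simply because they brought more enzyme.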